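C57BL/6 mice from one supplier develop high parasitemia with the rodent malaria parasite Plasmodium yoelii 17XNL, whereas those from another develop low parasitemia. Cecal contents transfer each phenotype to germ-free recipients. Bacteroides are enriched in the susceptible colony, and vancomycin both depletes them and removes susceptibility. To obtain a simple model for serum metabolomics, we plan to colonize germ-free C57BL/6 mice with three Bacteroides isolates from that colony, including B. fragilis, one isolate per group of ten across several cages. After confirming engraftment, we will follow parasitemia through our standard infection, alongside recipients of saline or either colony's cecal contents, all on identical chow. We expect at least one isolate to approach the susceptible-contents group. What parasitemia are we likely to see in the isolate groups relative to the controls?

The cecal transfers show that the microbiota can set the phenotype and that germ-free recipients can express it. Identical chow removes a dietary explanation, several cages per group limit cage effects, and confirming engraftment covers failed colonization. Bacteroides should in any case reach high density in an empty gut.

The harder step is from a community that transfers susceptibility to a single member that does so. Enrichment may simply mark the susceptible community. Vancomycin also kills many Gram-positive anaerobes and reshapes gut metabolism, so its effect does not single out Bacteroides. Even if Bacteroides are necessary, every observation implicating them was made with other organisms present, and none shows that they are sufficient.

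That gap matters because of how these bacteria live. They break down dietary and mucus glycans, releasing sugars, acetate and succinate that other species use. They can deconjugate bile acids, but depend on others to make the major secondary bile acids. They also change which neighbours thrive. Monocolonization removes all these indirect routes to the host. A direct effect remains possible, for example through immunomodulatory B. fragilis capsular polysaccharide, but nothing stated shows that these isolates alone impair the antibody response that clears 17XNL.

If an isolate does little, its recipients will resemble the saline group. Could that baseline itself be high? Germ-free mice have immature immunity, so it might be if resistance required protective bacteria. However, an antibiotic removes susceptibility, which more simply suggests that the susceptible community adds something harmful. That favours a low baseline, although outgrowth of protective organisms under vancomycin is not excluded, and the saline arm will settle the point.

I therefore expect all three isolate groups, including B. fragilis, to show relatively low parasitemia, close to saline recipients, probably near the resistant-contents group and well below the susceptible-contents group. Their sera would then reflect colonization without modelling susceptibility, and the negative result would not rule out a role for Bacteroides.

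I would run the experiment with added groups receiving each isolate on top of resistant-colony contents, confirming that it engrafts there too, and commit to metabolomics only in a group that reproduces high parasitemia.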